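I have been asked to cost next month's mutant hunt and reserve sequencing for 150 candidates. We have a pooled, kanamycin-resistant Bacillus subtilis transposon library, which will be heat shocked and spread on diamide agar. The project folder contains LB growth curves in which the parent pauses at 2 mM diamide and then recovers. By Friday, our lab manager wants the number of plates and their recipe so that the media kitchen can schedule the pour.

An order written at 2 mM would probably buy us empty plates and nothing to sequence. Those curves describe a population, which can likely use up diamide together. An isolated cell on agar keeps receiving more by diffusion, and may never form a colony even at a fifth of that dose.

I therefore need a pilot before I can quote a number. I will pour fresh LB-kanamycin plates at 0, 50, 100, 200, 300 and 400 µM, use our intended heat shock and inoculum, and incubate at 37 °C for 40 hours. I want discrete colonies without satellites. My provisional recipe is 200 µM, with little room either way: half may admit poorly tolerant satellites, and double may stop everything. That guidance rests on one strain, so our pilot overrules it.

The order then follows as plates needed = 150 ÷ pickable colonies per pilot plate at the chosen dose. I will also budget for retesting every pick in broth, since most will resemble the parent, and keep the sequencing reservation flexible. The kitchen should pour just before use, because heat and light degrade diamide.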